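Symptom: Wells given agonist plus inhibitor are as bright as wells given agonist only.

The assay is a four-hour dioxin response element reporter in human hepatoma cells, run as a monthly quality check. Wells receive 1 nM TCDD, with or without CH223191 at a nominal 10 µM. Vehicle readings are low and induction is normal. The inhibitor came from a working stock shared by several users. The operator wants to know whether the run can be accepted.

Likely cause: Something is wrong with the reagents or dosing. Reject the run.

Bright combination wells can be a real result with certain agonists. SU5416 at 100 nM largely escapes 10 µM CH223191 in short hepatoma assays while still acting through the aryl hydrocarbon receptor. That situation calls for calibrating the antagonist against the agonist and testing receptor-deficient cells. Findings vary among laboratories, so verify any suspected escape locally against a TCDD control.

This plate received TCDD itself, which CH223191 should inhibit. Ligand selectivity does not explain the failure, and ordinary troubleshooting applies.

Action:

1. Check the plate map and confirm that the antagonist was added.
2. Recheck both dilution series, since too much agonist or too little antagonist can weaken blockade.
3. Inspect the shared stock for precipitate, and prepare a fresh one.
4. Repeat with old and fresh stocks side by side, matching the solvent in all wells.
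5. Calculate (combination − antagonist alone) / (agonist alone − vehicle), and resume testing once this fraction returns to your usual low range.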